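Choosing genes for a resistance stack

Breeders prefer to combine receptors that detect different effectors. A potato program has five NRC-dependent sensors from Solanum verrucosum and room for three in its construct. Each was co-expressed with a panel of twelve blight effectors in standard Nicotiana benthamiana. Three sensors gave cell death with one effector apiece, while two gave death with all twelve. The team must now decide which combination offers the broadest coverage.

The two apparently broad sensors cannot yet be ranked or discarded. They may simply be activating N. benthamiana's NRC helpers regardless of effector, which can persist under weaker promoters. Express each alone in wild-type and nrc2/3/4 plants. Where only wild type dies, repeat the panel in the knockout, co-delivering sensor, effector and an S. verrucosum NRC. That helper must first prove quiet with the sensor and functional with a known compatible pair. Choose complementary genes from the corrected profiles, then verify protection by infecting stable transformants.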